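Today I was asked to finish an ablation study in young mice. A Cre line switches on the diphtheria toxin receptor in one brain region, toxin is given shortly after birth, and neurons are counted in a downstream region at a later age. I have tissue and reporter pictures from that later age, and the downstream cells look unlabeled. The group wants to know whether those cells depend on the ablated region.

These counts arise in stages: Cre recombines the DNA, cells make receptor, toxin enters, and the dead are cleared over the following days. My pictures show only what fluoresced afterward. Although recombination cannot reverse, its signal can fade, so a population that looks blank may have had the trace of receptor needed to kill it.

Above all, then, I need reporter animals collected at the injection age. I will search the downstream region and flag even dim cells, remembering that label does not guarantee death.

I also want death and microglial stains for every day up to collection. A wave could arrive nearly a week late and be over a day or two afterward. Little is known about timing across lines, so I must measure ours.

For each population, I will divide survivors in equal-width strips by those in dosed Cre-negative littermates and multiply by 100. Only populations blank at injection qualify as specificity controls.

If I flag anything, I will ablate each population separately by electroporating the receptor. Our explanation holds if removing the intended target recreates the deficit and removing the flagged cells does not.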